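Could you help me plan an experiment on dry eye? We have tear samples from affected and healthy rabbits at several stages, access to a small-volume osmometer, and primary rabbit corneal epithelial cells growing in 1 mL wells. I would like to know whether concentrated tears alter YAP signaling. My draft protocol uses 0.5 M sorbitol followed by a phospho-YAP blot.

Measure the tears before choosing a dose. At each stage, subtract healthy from affected osmolality in mOsm/kg, and add about that many mM sorbitol.

This matters because YAP can respond in opposite directions. Twenty minutes at 0.1 M lowers its phosphorylation and leads to target gene induction, while the familiar doses of 0.2 M upward increase phosphorylation. Mouse colon repairing dextran sulfate sodium damage, for instance, corresponds to just 0.1 M, so standard protocols model the wrong response there. Yours might too.

The mild effect rests on limited work in transformed human cells, and results vary between labs, so establish whether rabbit cornea shows it. Compare your tear-matched dose with 0, 0.05, 0.1, 0.2 and 0.4 M for 20 minutes at equal density. For 0.1 M, add 111 µL of 1 M sorbitol in medium per well, matching control volumes.

Blot the sites equivalent to human S127 and S381 against total YAP, and measure CTGF and CYR61 transcripts. If the same mechanism operates, any fall should require OXSR1 and survive NLK knockdown.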